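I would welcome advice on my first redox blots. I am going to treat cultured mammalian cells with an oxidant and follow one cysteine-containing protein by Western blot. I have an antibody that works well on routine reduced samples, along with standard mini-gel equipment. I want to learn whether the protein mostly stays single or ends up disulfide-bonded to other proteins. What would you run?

Most people would begin with paired reducing and non-reducing blots, and so should you. They can establish that reducible larger species form. However, a monomer band that disappears and returns with DTT need not have moved into those species. With MITF in peroxide-treated human melanocytes, reducing after the run reveals most detected protein at roughly monomer size. Your protein may or may not behave similarly, so proceed this way.

1. Incubate cells in 100 mM N-ethylmaleimide for 5 minutes before lysis, then run the paired blots.
2. Add up the signal. If the upper bands make up the monomer's loss and the total equals the reduced sample, ordinary densitometry will do. If even strongly reduced lysate lacks the band, investigate extraction, expression or degradation.
3. If signal is missing only without reduction, run control and treated lysates on each half of a non-reducing gel. Soak one half in 500 mM DTT for 15 minutes at 65 °C, and the other in the same way without DTT. Blot and image together below saturation.
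4. Divide treated by control monomer signal for each half. If DTT increases that ratio, you were overlooking monomer. If it stays low, inspect the larger species and the well, leaving proportions open because the soak may not have restored detection.
5. To identify the species, separate 30 µg unreduced on a 4–12% gel at 60 V. Excise the lane and give it the same DTT soak in 400 µL. Lay it across a second gel, overlay reducing buffer, run at 80 V and blot. Monomer appears on the diagonal, and former complex members appear below.

The order matters most, since reducing before separation wipes out the size differences. The spots lack independent calibration and could underrepresent large complexes. Use them to name the forms present, and reserve percentages for blots that balance in step 2.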